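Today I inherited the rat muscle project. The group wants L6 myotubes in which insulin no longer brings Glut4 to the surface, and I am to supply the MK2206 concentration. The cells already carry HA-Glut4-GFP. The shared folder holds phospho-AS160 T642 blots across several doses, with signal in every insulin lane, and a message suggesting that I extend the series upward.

Nobody has measured surface Glut4 at any of these doses. In mouse adipocytes, translocation can stop with plenty of T642 signal left, so clearing these lanes could mean overdosing. Labs disagree about that gap, and I must test it in muscle.

I'll starve for two hours, give vehicle or 0.01–10 µM drug in half-log steps for an hour, and follow with 30 minutes with or without insulin, at our project's concentration. Then I'll stain unpermeabilized myotubes and quantify background-corrected HA/GFP, aiming for 50 per condition on three occasions.

For each dose, I'll divide the insulin-induced increase over drug alone by the corresponding increase in vehicle. My pick will be the lowest dose leaving at most 10%, however dark its band. I can't simply borrow the adipocyte value of about 1 µM.

Next I need resistant Akt2-W80A, expressed near native levels, to restore the normal insulin dose-response at that concentration without altering it in vehicle. If I land above 1 µM, failed rescue will be ambiguous, since the mutant might be inhibited too.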